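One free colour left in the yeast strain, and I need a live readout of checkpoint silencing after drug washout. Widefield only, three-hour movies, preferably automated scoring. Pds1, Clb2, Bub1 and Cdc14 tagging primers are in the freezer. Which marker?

Of those, Bub1, though I'd order Mad2 primers, since Bub1 also visits attached kinetochores. After a long arrest, cells often activate APC/C while kinetochores are still signalling, even after washout, so your other three can't distinguish silencing from slippage.

Tag the C terminus with mNeonGreen if green is free. Foci are dim, so try eleven planes 0.3 µm apart every five minutes at low power, automatically scoring spots against a G1 threshold. Slipping cells can lose foci too, so require loss before anaphase, if your other channels show it. Check that tagging preserves arrest and anaphase timing, and keep some cells in drug as a bleaching control.

The others suit different needs:

- Pds1 is easiest for timing APC/C-Cdc20 activation, scored at half intensity.
- Cdc14 is bright, though its release reports anaphase and exit.
- Clb2 suits mitotic exit, but its two-phase destruction blurs timing.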